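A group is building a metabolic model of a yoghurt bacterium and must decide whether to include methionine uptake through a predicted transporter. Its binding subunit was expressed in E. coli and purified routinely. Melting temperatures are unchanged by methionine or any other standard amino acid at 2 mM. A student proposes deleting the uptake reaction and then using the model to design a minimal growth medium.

**1. What could deleting the reaction now get wrong?**

It could remove a real uptake route and distort the predicted nutrient requirements. The subunit may have kept an amino acid from its expression host. Such preparations can ignore their true ligand in a melting assay, yet shift by approximately 10 °C once stripped.

**2. Doesn't the large excess of methionine rule that out?**

No. Equilibrium theory predicts extra stabilisation even of occupied protein, but binding can still go undetected until after exhaustive dialysis. Few proteins underpin this warning, and retained ligand is the inferred cause, so the group must test its own preparation.

**3. What should happen before the model is edited?**

The group should dialyse against four successive, well-agitated baths, since rebinding can defeat a single one, and repeat the same amino acids with 20–40 µM protein. Shifts of about 2 °C or more warrant titration calorimetry. If none appears, they should unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm cooperative melting and rescreen. Meanwhile, the reaction should be marked as uncertain.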